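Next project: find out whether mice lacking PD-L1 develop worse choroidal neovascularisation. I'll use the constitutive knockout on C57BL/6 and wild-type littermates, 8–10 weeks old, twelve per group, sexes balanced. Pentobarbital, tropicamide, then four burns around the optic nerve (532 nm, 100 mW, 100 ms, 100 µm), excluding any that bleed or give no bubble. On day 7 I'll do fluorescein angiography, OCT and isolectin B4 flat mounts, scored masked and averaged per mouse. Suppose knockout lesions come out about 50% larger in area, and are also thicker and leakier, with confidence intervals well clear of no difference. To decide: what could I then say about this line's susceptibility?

I could say that this PD-L1 knockout line is more susceptible to laser-induced choroidal neovascularisation than its wild-type littermates, with day 7 lesions that are about 50% larger, as well as thicker and leakier.

Littermates keep genetic background and rearing comparable, while age, sex balance, laser settings and exclusion rules are shared. Masked scoring limits observer bias, and averaging per mouse avoids counting four burns as four independent animals. Flat mounts, OCT and angiography all agree, with intervals well clear of no difference.

Could lifelong loss of PD-L1 throughout the body have altered the eye or the immune system before injury? It could, and that would matter if I were claiming that PD-L1 acts locally after the burn. My question, however, is whether mice lacking it develop worse lesions. A developmental or systemic effect of the deletion would be one route to that susceptibility, so the answer would be the same. I would report that constitutive PD-L1 deficiency worsens laser-induced choroidal neovascularisation in young adult C57BL/6 mice.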